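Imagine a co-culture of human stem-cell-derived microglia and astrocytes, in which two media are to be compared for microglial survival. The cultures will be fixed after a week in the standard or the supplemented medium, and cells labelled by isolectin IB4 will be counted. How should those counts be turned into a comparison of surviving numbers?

First co-stain both groups with Iba1, score IB4 alone, then reveal Iba1 and count the cells missed. The reason is that a lectin count equals the true total multiplied by the fraction detected. A ratio of counts therefore equals the ratio of totals only when those fractions match. In fixed rat cortical cultures, IB4 misses ramified microglia, so shape changes alter that fraction. This is unestablished for human cells. Accept IB4 totals if both stains mark the same cells in both media. Otherwise, compare Iba1 totals, which include round and ramified cells.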